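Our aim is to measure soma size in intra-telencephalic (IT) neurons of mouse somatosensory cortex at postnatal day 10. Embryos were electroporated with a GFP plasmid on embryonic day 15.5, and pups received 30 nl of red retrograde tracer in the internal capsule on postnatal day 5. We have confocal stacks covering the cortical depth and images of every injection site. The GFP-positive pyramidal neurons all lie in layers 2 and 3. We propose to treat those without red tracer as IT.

The proposed classification will be used. Assigning IT identity by exclusion goes wrong when a sample includes early-born deep-layer neurons. Small capsule injections mainly label cells born on embryonic day 13.5 and miss the non-callosal cohort born a day earlier, which then passes for IT. Such samples need positive identification by filling the corpus callosum with tracer before pruning.

Our cells were labeled on day 15.5 and occupy layers 2 and 3. They are late-born neurons in layers whose pyramidal cells are essentially all IT, so the missed cohort cannot enter the sample. No additional injections are needed.

We will confirm each injection's placement and check for red labeling in layer 5 beneath the sampled field. We will then select GFP-positive, tracer-negative pyramidal neurons whose somata lie entirely within the stack. Any double-labeled cell will be inspected and listed separately. Each soma will be outlined at its largest cross-section, and areas will be averaged within each pup. We will report the mean and confidence interval across pups, accounting for litter.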